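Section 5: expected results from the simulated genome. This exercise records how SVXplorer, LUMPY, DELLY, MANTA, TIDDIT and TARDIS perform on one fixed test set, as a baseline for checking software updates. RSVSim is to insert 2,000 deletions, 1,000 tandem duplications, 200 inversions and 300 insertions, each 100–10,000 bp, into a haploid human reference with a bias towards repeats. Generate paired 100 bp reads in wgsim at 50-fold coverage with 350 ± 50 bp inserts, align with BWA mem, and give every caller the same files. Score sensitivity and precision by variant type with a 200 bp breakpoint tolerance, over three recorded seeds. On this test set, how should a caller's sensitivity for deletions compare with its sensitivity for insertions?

I wonder first whether using only 50-fold coverage could mislead. Rankings might change with fewer reads, but this is a fixed baseline for software updates, with both variant types at the same depth, so that doesn't affect the answer.

What doesn't cancel is how the types are recognised and scored. A deletion gives one junction, with stretched pairs, split reads and, in a haploid genome, lost coverage. RSVSim makes insertions by moving or copying existing sequence, so a caller must connect several junctions to name the event. Many instead report breakends, deletions or duplications, which scoring by type counts as missed insertions. That effect can remove most of a caller's insertion score. Repeats hurt both types, but especially those needing several junctions resolved.

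I therefore expect deletion sensitivity to be high and generally well above insertion sensitivity. LUMPY should score essentially zero for explicitly labelled insertions, while DELLY and MANTA should miss or relabel most long ones. SVXplorer, which combines clusters into three-breakpoint events, should show a much smaller gap. I would record the cut-versus-copy setting and fix the rules for matching breakends, since the gap partly measures classification.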